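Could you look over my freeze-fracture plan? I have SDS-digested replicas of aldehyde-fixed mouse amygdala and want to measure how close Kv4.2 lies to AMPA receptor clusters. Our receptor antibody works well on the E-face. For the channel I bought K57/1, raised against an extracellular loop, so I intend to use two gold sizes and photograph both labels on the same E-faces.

Collect matched complementary replicas instead. Despite its extracellular immunogen, K57/1 labels the protoplasmic face (P-face) in fixed rodent brain, so photographing only E-faces could miss essentially all your channel signal.

The evidence is limited, so first inspect both faces in your own material. Accept P-face gold as specific if it matches a C-terminal Kv4.2 antibody and disappears in identically processed knockout tissue. Then map Kv4.2 on each P-face and receptors on its matching E-face, mirror and align the images, and measure your distances on the overlay.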